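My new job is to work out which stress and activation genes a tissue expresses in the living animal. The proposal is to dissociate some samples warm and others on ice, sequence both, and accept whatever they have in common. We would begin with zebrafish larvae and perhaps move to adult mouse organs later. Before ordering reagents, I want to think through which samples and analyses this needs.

Cells can keep making RNA while I take a tissue apart. In larvae, warm digestion induces stress genes. On ice there is less new RNA to detect, yet heat shock genes and a protocol-specific set are still transcribed. If the cold procedure itself sets off the heat shock genes, which I think likely, accepting the overlap would mean reporting our handling as biology.

Above all, then, I need tissue homogenized immediately. To see what is newly made, I'll also run replicate bulk digests with and without 4-thiouridine, and label intact larvae for the same time. I'll use 10 mM for at least 30 minutes, away from light, and avoid long exposures at that dose.

The extracted RNA gets 15 minutes at 50°C in 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate, followed by 20 to 40 mM DTT to quench. After sequencing, I'll count T-to-C changes at base quality 20 or better. Masking sites with over 25% mismatches or fewer than ten reads removes false calls. Each gene's rate is then the fraction of its remaining T positions read as C.

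My suspects will be genes labeled more heavily in digests than in intact larvae. Should intact labeling prove impractical, I'll require both high labeling, say five standard deviations above the mean across genes, and greater abundance than in the homogenate. A negative counts only when other genes have taken up label.

For induced genes, I'll first try dropping labeled molecules, and use that correction if expression approaches the intact level. If mouse organs also respond on ice, they will need the same care, so they get a cheap homogenate from the start and a labeling check before any expensive protocol change.

I'll add the intact samples now, and keep our protocol wherever labeling works and our genes stay at intact levels.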